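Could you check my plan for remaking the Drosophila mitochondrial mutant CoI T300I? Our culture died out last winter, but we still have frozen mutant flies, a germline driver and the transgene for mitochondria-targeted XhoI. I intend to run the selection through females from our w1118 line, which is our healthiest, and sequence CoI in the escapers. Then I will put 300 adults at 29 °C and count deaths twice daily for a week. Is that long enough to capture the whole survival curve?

A week is enough only if the mothers supply the right mtDNA. T300I kills adults within five days at 29 °C when another mitochondrial subunit, CoIII, has leucine at residue 109. Most stocks, including the w1118 that has been tested, have proline, which rescues it. Your plan will probably yield correctly mutated flies that live about as long as controls. Donor health tells you nothing, since leucine alone is harmless.

1. Sequence the whole mtDNA coding region of your frozen mutants and candidate donors. Include your drivers, because the original donor was a driver stock.
2. Choose the closest match that is homoplasmic for leucine 109.
3. Use females of that lineage in every cross, and introduce XhoI through males. Fathers cannot supply the leucine later.
4. Confirm that escapers are homoplasmic at both CoI 300 and CoIII 109.
5. Keep the donor as your control, and backcross both lines to males of one stock.
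6. Try a few vials at 29 °C before committing 300 adults. If they outlive five days, recheck CoIII first.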